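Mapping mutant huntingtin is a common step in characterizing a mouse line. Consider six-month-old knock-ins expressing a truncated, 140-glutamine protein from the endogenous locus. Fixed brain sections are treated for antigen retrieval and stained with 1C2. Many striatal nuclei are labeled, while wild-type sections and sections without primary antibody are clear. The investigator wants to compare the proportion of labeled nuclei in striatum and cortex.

Count the nuclei as usual. The risk of 1C2 missing short, endogenous huntingtin concerns direct western blots, where mEM48, nitrocellulose and a repeat-matched exon 1 control are advisable. Even there, reports conflict, so check with your own lysates.

These specimens are tissue sections, in which 1C2 does stain nuclear huntingtin, and the controls support its specificity. Sample matched anatomical levels, apply one threshold to coded images, and divide labeled nuclei by all counterstained nuclei in each region. Compare regions within animals, using the mouse as the experimental unit.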